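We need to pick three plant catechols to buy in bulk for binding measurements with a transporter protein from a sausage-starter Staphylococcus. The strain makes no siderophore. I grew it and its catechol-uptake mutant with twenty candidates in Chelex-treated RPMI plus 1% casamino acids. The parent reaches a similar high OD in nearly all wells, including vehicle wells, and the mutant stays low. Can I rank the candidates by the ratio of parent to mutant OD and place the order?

Hold the order, because that ratio may mostly reflect your medium. Casamino acids can contain catechol-like iron carriers that feed the parent through this transporter. An inactive candidate then scores well, and a useful one has little room to improve growth. Chelex cannot be trusted to remove organic ligands. The responsible compound and its prevalence across suppliers are unsettled, so check your own stock.

1. Wash both strains and grow them without candidates in RPMI with and without casamino acids, each with and without about 20 µM FeCl₃.

2. Suspect a background carrier if the supplement favors the parent and iron brings the mutant level. Confirm by complementing the transporter. A difference that remains with iron suggests another defect.

3. Move to unsupplemented RPMI if possible, since removing the source matters most. If yield is poor even with iron, add filter-sterilized purified amino acids, covering any auxotrophies, at the lowest concentration that gives good iron-replete growth. This replacement is a reasoned precaution, so repeat the first step on it. Keep the medium from turning acidic, because ferrous iron uptake can bypass the transporter.

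4. If you must retain casamino acids, use a single lot and titrate heat-inactivated horse serum until the parent cannot grow unaided but a known usable catechol rescues it. Start with 0.05–0.2% serum and 50–200 µM norepinephrine. Titrate again whenever the lot or organism changes.

5. Accept the assay once both strains grow poorly without ligand, both grow with excess iron, and the known catechol rescues only the parent.

6. Rescreen all twenty candidates, including the complemented strain. For each strain, calculate gain as blank-corrected OD with the candidate minus blank-corrected OD with vehicle.

Keep the candidates whose gain falls in the mutant and returns on complementation. From those, buy the three with the largest reproducible transporter-dependent gains.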